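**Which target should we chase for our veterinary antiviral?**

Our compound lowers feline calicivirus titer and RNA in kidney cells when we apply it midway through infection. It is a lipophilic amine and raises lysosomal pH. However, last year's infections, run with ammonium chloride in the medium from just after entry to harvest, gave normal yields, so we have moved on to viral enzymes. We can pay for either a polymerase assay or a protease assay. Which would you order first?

I would hold the money, because you haven't eliminated pH. Your compound arrived in mid-infection, whereas ammonium chloride was there almost from the beginning. Ammonium chloride itself can spare yield on the second schedule and slash it on the first. The apparent difference between your two chemicals could therefore be entirely a difference in timing.

**Compare them at identical start times.** Establish when RNA and titer increase exponentially in one synchronized round of infection. Introduce each chemical into its own cultures directly after adsorption, before that increase, partway through, as it ends and after it. Use intervals shorter than a sixth of the cycle near the increase. Handle vehicle controls identically, use a common harvest, and take log10(treated/control) for both readouts. Save a sample at each dosing too, so you can see whether existing virus disappears or production merely stops.

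Then work out what any inhibition means:

- Isolate entry effects by attaching virus in the cold, warming briefly with each chemical and rinsing it away.
- Run bafilomycin on the same timetable, since it blocks acidification by another mechanism.
- Measure vesicle pH in the responsive period after prolonged and newly started treatment. If only the prolonged cultures have reacidified, compensation is plausible.
- In that period, check capsid filling on gradients, capsid processing on gels and replication sites with a double-stranded RNA antibody. Add a translation measurement and a known replication inhibitor, because defects in protein, RNA and assembly can mimic one another.

If both pH agents reproduce your compound's profile, investigate acidification before either enzyme. If they neutralize vesicles but leave growth after entry untouched at every start, the enzyme assays become a sensible purchase.

This timing effect has a narrow evidence base, one picornavirus in one cell line with one drug, and its cause is unsettled. The side-by-side series will tell you whether it applies to you.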